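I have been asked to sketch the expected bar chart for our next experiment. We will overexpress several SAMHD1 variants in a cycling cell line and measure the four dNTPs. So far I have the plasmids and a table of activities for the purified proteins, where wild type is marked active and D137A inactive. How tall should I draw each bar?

My instinct is to draw D137A level with empty vector, but its defect is in activation. Its catalytic site survives, so it can still deplete dNTPs when overexpressed. I will draw it between vector and wild type and mark its height as uncertain. That leaves me needing a true null, so I will add the catalytic mutant D207N at matched expression and draw it near vector. Labs have had mixed results here, so I will pilot all four conditions before anyone relies on my sketch.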